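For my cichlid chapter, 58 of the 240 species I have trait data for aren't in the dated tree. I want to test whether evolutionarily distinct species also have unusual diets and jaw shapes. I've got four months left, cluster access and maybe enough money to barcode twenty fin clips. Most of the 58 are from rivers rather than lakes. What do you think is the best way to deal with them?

I'd add them by taxonomy across 100 or more trees and repeat the analysis on each. Dropping them would bias you towards lake radiations and probably lose some of your most distinct species.

- Check synonyms and GenBank first, as some may already be placeable.
- Graft the rest into their smallest well-supported clade with TACT or rtrees, and calculate ED before pruning to your 240.
- Include habitat as a covariate, and compare with the 182 already placed, since random placement blurs trait relationships. If they disagree, lead with the 182 and state the bias.

Sequence only if the clips are in hand and results can arrive within six weeks. Choose river species from unsampled or doubtful genera, and use ND2, which has good cichlid coverage.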